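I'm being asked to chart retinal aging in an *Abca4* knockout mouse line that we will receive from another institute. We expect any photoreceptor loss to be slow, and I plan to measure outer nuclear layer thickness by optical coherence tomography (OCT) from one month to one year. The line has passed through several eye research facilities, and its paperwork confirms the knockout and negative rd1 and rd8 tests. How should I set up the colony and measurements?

Each thickness value will come from a mouse carrying the knockout plus whatever else its parents passed down. A recessive degeneration allele can travel unnoticed in a mouse colony until two carriers meet, when about a quarter of their pups are homozygous. If I simply averaged the scans, I would credit their damage to *Abca4*.

*Pde6b* rd10 is one such allele, and homozygotes lose photoreceptors within weeks. The paperwork doesn't address it, because rd1 is in exon 7 and rd10 is in exon 13. I have no evidence that this particular line carries it, but one more amplicon per mouse is cheap beside a year of imaging.

1. Before pairing, I'll Sanger sequence *Pde6b* exon 13 in every founder and read c.1678C>T on the coding strand. I'll breed only C/C mice and save their DNA.
2. If I find C/T or T/T, I'll first try to get tested C/C replacements. Otherwise, I'll outcross and select knockout homozygotes without rd10. I'll also ask the sending lab to check archived DNA and pedigrees, and to revisit earlier severity estimates.
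3. I'll scan pups at four and six weeks, looking for a subset with severe thinning. If sequencing is unavailable, that is my fallback for finding homozygotes, and I'll retire both parents of any affected pup. Scans won't identify carriers for me.
4. I'll sequence exon 13 in any severe outlier. If it isn't T/T, I'll test other known alleles, including rd1. If it remains unexplained, I can sequence the genomes of affected and unaffected relatives at about 30-fold coverage. I'd filter under both recessive and dominant inheritance, look at coding changes first, and confirm that the candidate follows the phenotype in more animals.

With the founders cleared, I'll run the year-long series against matched controls and genotype each new arrival before it joins a breeding cage.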